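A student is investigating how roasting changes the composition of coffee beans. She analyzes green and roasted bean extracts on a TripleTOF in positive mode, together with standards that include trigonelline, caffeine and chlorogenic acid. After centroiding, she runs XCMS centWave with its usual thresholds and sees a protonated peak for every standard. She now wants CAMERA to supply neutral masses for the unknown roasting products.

Question 1: Why do the protonated peaks not show that her table is ready?

Answer: CAMERA deduces a mass from two or more related ions in one group. The default `prefilter = c(3, 100)` eliminates traces unless three scans reach 100. On this instrument's intensity scale, the main ions can pass while most of their adducts and fragments disappear.

Question 2: What should she change?

Answer: Above all, she should rerun with `prefilter = c(0, 0)`, leaving `noise = 0`. A lower `snthresh` is no substitute, because the prefilter acts earlier. After `groupFWHM`, she should annotate with and without `groupCorr`, easing its cutoff if differences in peak shape split real pairs.

Question 3: How can she tell which settings suit coffee extracts?

Answer: Experience with this approach covers few sample types, so her standards must decide. She should catalog their co-eluting ions from raw spectra, remembering early eluters such as trigonelline. She should then vary the thresholds, adopt the strictest that preserve those ions, and check the inferred masses. Feature count alone cannot show success.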